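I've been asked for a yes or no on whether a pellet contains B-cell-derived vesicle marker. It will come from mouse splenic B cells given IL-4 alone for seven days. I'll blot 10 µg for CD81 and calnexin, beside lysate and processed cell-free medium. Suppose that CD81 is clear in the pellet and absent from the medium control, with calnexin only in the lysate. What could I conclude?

I'd be letting one protein speak for a variable population, and such tests overlook whatever carries too little of it. That's a real concern with this stimulus. IL-4-only vesicles blot reliably for CD9, the usual choice for them, but not for CD81 or CD63, which become strong with LPS and LPS plus IL-4 respectively. A blank lane would settle little.

But that error only turns a yes into a no, and I'm supposing a clear band. CD81 might well miss much of this pellet, yet undetected vesicles can't create a signal, and nobody wants a quantity. With those controls, I'd read the blot normally and answer yes: the pellet contains a vesicle marker from the culture, without detectable calnexin. No second tetraspanin is needed.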